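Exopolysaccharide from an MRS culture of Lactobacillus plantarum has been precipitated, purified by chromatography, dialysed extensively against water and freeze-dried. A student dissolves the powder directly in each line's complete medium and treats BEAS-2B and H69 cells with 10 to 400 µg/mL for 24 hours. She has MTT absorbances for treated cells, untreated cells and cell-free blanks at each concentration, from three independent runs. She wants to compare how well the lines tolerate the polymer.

Each absorbance is a background plus a signal proportional to the cells' metabolic activity. Subtracting the appropriate blank removes the background, and dividing by untreated cells removes each line's own scale:

V = (treated − blank)/(untreated − blank).

If vehicle and sample act independently, V is the fraction spared by the vehicle multiplied by the fraction spared by the sample.

With crude MRS supernatant, the first factor can dominate. About 3% broth may halve the BEAS-2B signal, while H69 withstands far more, so comparisons must stay at broth doses both tolerate. Here, however, the polymer was purified, dried and dissolved in cell medium. The vehicle is what untreated cells receive, its factor equals 1, and V measures the preparation's effect directly.

The ordinary analysis therefore applies. Calculate 100 × V for every dose and run, plot it against log concentration, and compare the lines at equal concentrations with confidence intervals across runs. Count a fall of 30% or more as cytotoxic, and estimate an IC50 only where a curve crosses 50%. No broth titration is needed.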